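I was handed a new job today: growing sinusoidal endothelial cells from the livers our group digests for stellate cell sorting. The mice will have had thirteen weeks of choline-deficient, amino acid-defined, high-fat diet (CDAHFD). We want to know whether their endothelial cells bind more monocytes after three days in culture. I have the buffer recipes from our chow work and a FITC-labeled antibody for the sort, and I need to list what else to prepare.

CDAHFD livers can carry bacteria, probably gut-derived, so technique that suffices for chow could leave all my cultures contaminated. From digestion onward, I'll give every buffer 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin, and keep antibiotics in the medium. I don't know how endothelium tolerates this, so I'll pilot it with identically treated chow cells and a buffer-only well, checking daily.

I'll also replace FITC. Despite fibrosis, these livers yield fragile, droplet-filled cells, apparently stellate, whose own green fluorescence could land them in my gate.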